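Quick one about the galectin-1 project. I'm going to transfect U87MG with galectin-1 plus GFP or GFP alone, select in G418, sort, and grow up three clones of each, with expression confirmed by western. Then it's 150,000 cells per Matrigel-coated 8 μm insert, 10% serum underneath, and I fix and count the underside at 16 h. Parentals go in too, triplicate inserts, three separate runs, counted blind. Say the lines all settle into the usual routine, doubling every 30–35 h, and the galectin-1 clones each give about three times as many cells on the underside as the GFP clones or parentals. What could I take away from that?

To reach the underside, a cell has to attach, get through the Matrigel and squeeze through a pore towards the serum. Your count reflects those cells plus any divisions during the assay, so faster growth could in principle inflate it. With a doubling time of 30–35 h, though, 16 h allows only about a 1.4-fold increase, and all your lines share that. Even putting the galectin-1 clones at 30 h and the controls at 35 h gives a difference of only about 5%, nowhere near threefold.

Agreement across three independent clones makes an insertion-site or clonal quirk unlikely, and the GFP clones matching the parentals shows that GFP, selection and sorting haven't shifted the baseline. Blind counts over three runs make the comparison solid.

You can conclude that galectin-1 overexpression increases U87MG invasion through Matrigel about threefold under these conditions. I'd plot each clone separately, with its run means, and give the doubling times alongside.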